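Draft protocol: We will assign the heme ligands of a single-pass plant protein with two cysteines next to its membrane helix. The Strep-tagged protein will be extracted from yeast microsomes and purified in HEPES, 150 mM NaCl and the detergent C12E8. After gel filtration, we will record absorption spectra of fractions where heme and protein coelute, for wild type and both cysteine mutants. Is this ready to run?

Comments: Free heme is the obvious objection, and the gel filtration step already addresses it.

However, one auxiliary chemical accompanies every sample, in great excess and with no alternative tested. Sheer abundance can give such a chemical effects that ordinary controls miss. Strong phosphate buffer, for example, can leave bacteria growing normally yet sharply worsen their inhibition by organic acids.

Here I mean C12E8. Detergent can change heme coordination: a transferrin receptor fragment shows two cysteine ligands in Triton X-100, yet looks like its cysteine mutants in dodecyl maltoside. For your protein and detergent this is only a suspicion, but you could undercount ligands and dismiss a real one. Add a comparison first.

1. Divide the wild-type microsomes, and process half as drafted.
2. Extract the remainder in 1% fresh Triton, using 0.1% thereafter. Follow protein on gels, since Triton absorbs at 280 nm.
3. Scan against matched blanks. Paired bands near 370 and 450 nm suggest two thiolates.
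4. If the spectra agree, proceed. Otherwise, report both and purify the mutants in whichever detergent retains the six-coordinate spectrum.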